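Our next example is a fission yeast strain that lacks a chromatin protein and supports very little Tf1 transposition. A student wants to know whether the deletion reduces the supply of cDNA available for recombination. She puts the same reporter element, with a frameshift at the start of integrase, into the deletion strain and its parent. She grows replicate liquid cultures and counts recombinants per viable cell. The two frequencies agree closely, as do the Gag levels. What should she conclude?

She should compare the two strains directly and report that the deletion causes no detectable loss of cDNA recombination. The parent carrying the frameshift is the right reference, and her numbers need no adjustment.

When would that reference get you into trouble? It happens when the host mutant carries an intact element. Tf1 integrase raises recombination just by being present, even if it cannot integrate anything. Such a mutant has help that the frameshift lacks, so a tie between them would conceal a shortfall of about a third. You would then need a stable, catalytically dead integrase as your standard.

But look at what she transformed. Both hosts received the frameshift, so neither gets any help from integrase, and the only difference is the host gene. She divides the deletion's frequency by the parent's, obtains a ratio near one, and gives its uncertainty from her replicates.

That result is consistent with a normal cDNA supply under these conditions. Recombination is only a rough gauge of nuclear cDNA, and whether this chromatin protein participates directly in integration remains a separate question.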